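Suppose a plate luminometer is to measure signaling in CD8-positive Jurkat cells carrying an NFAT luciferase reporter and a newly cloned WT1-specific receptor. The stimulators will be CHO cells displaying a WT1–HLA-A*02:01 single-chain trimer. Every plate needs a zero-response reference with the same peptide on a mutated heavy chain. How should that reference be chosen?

The receptor is newly cloned, so no mutation is yet known to silence it. Light from a well is background plus a response that depends on how much trimer is displayed and how well it stimulates this receptor. Three requirements follow.

First, there must be a response to remove, so mutate the WT1 trimer and run its wild type alongside. Second, scarce trimer also dims the signal, so stain total surface HLA-A2 and match levels. Third, the mutant cannot define its own zero, so include untransfected CHO cells.

Which mutation? Conventional K66A leaves a hepatitis B-specific line responding, and any such activity here would be subtracted as background. V152E, in mature heavy-chain numbering, silences that line and an unrelated receptor, making it the first candidate. It is established only for those two specificities, so this reporter needs its own test.

Screen other helix substitutions if V152E gives light above background. Use it as the reference if it matches untransfected wells while wild type signals, both transiently and in stable clones.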